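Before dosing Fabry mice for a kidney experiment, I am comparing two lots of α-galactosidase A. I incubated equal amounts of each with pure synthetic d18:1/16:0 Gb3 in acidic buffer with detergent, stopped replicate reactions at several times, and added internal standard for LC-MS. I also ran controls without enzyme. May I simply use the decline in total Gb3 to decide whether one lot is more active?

A Gb3 total reflects enzyme action fairly only when the species within it can respond. Mouse kidney contains forms with one or two extra ceramide hydroxyls that persist after infusion, so its total understates relative differences between treatments. Your tubes contain only synthetic d18:1/16:0 Gb3, which is non-hydroxylated. There is no resistant class to separate, and your proposed readout is right.

Convert each ratio of Gb3 to internal standard into an amount using your calibration curve. Subtract that from the matching enzyme-free control to obtain substrate consumed. Plot consumption against time, fit the early linear portion, and divide the slope by the mass of enzyme added. Report the ratio of these specific activities with a confidence interval based on independently prepared reactions.

Leave out late points where the curves flatten, because unequal lots can both exhaust the substrate eventually. If the curves have already flattened at your first sampling time, repeat with less enzyme. Otherwise, the measurements you have are sufficient for this comparison.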